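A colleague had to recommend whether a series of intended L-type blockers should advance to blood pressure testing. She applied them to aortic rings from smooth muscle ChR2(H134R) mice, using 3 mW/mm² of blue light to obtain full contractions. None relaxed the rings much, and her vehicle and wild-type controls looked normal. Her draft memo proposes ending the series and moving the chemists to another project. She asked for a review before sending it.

Contractions under such bright light apparently draw calcium through ChR2 itself, so they largely survive even complete L-type block. These data cannot justify ending the series. She should record seven-minute responses from 0.01 to 7 mW/mm² with and without 1 µM nifedipine, then choose an intensity where 1 − T(nifedipine)/T(control) is at least 0.95, accepting weaker tension. Going above 0.1 mW/mm² also requires verifying stable intracellular pH, because the cells can alkalinize. The memo should wait until the compounds have been retested at that setting on fresh rings alongside nifedipine.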